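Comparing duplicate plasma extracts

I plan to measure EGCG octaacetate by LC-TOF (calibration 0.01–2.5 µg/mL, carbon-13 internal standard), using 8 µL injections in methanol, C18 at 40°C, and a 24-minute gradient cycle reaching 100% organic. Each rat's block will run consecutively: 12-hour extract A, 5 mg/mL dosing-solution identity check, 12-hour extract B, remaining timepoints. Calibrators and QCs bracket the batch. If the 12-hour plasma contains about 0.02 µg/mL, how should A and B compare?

EGCG octaacetate is hydrophobic and can cling to needle, valve and column surfaces, then emerge in later injections. The dosing solution is 250,000 times more concentrated than the plasma. Assuming extraction roughly preserves concentration, just 0.0004% carryover would double B, and 0.01% would add about 0.5 µg/mL. A gradient reaching 100% organic cannot be relied on to clean the injector that thoroughly. The internal standard cannot correct for extra unlabelled drug, and bracketing QCs may miss it.

B will probably read well above A, possibly many times higher, and subsequent timepoints may also be inflated. Dilute the identity check to about 1 µg/mL, run it last, and confirm clean blanks.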